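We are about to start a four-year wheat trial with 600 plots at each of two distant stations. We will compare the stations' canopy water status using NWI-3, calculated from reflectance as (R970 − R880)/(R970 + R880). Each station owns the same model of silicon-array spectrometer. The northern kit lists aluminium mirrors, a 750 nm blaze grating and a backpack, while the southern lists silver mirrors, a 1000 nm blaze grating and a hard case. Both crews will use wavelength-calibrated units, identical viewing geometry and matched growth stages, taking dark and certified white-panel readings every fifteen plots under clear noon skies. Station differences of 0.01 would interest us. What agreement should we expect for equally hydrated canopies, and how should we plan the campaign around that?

My first thought is that the white panel should cancel the hardware differences. Mirror coating and grating efficiency multiply the signal at each wavelength, and that factor divides out of reflectance. A backpack and a hard case could run at different temperatures, and silicon's response near 970 nm is temperature-sensitive, but frequent dark and white readings should remove most of that too.

What would not divide out is light of another wavelength reaching the same pixel. A grating sends second-order 485 nm light to the 970 nm position, and 440 nm light to 880 nm. A grating blazed at 1000 nm is most efficient in second order near 500 nm, almost exactly the wrong place, whereas the 750 nm grating peaks near 375 nm. Silicon is also weak at 970 nm, while sunlight is rich in blue. An order-sorting filter would stop this, but neither kit lists one. That does not prove it is absent, though I cannot assume it is there.

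Would the panel rescue me? It reflects blue strongly, while green wheat absorbs most of it. The reference would therefore be inflated much more than the canopy reading, making R970 too low. If contamination added an illustrative 10% to the panel signal at 970 nm and 3% at 880 nm, the index would shift by about minus 0.03, three times the difference I care about. The error would vary with greenness and soil cover, so a fixed station correction would fail, and 600 plots would not average it away.

Without order sorting, I expect the southern canopies to read more negative, and so falsely wetter, quite possibly by more than 0.01. I am fairly sure of the direction but unsure of the size.

Before the first season, I will fit both instruments with identical long-pass filters cutting on near 700 nm, used for every panel and canopy reading. I will then run them side by side over the same wet and dry plots, and release them to their stations once they agree within about 0.003.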